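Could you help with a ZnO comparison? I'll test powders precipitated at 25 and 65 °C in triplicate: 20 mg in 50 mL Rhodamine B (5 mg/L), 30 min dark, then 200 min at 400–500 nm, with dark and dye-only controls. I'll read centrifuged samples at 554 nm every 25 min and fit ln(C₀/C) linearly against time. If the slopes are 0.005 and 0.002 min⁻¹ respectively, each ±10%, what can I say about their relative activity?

Those slopes correspond to half-lives of about 140 and 350 minutes, or roughly 63% and 33% loss of absorbance over your run. Both changes are easy to measure. Their ratio is 2.5, with a propagated uncertainty of about 0.35 if the errors are independent, so the gap is well beyond the stated scatter.

One possible distortion is that the powder made at 25 °C simply adsorbs more dye. To explain the gap, it would have to keep taking up roughly another 30% of the dye after the dark period. That is unlikely for Rhodamine B on ZnO at this loading, and your dark controls would show it. Take C₀ at the end of the dark period. Direct photolysis should be small and is covered by the dye-only control.

The other question is what the loss of colour represents. ZnO absorbs mainly below about 390 nm, so your light will probably act through defect states or through excitation of the dye, which then transfers an electron to the oxide. Rhodamine B can also lose ethyl groups, shifting its peak to the blue and lowering the 554 nm reading without destroying the chromophore. Both are still light-driven reactions promoted by the powder, so they limit how far you can generalize without undoing the comparison. A few full spectra would show whether the peak shifts.

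Provided the controls are nearly flat and the fits are reasonably linear, you can say that the 25 °C powder is about 2.5 ± 0.4 times as active, per unit mass, for Rhodamine B decolourization under your 400–500 nm conditions. Report the slopes as apparent first-order rate constants. Claims about activity per unit surface area, mineralization or other pollutants would need BET areas, organic carbon measurements or a colourless substrate, respectively.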